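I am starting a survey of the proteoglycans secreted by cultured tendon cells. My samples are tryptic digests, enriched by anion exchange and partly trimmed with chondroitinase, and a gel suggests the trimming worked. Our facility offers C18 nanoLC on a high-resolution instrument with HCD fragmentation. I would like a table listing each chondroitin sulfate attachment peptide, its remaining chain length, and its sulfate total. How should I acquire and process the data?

Use a single positive-mode run, taking the peptide from HCD and the sulfate total from the intact MS1 precursor. Sulfate's fragility makes negative mode tempting, but the extensive loss happens during HCD, while loss in gentle nanospray appears limited. Negative mode sequences peptides poorly, and polarity switching uses time that weak precursors need.

1. Use 0.2% formic acid solvents and spray near 1.8 kV. Acquire MS1 at 120,000 resolution over m/z 600–2000.

2. Select charges 2+ to 7+ in a three-second cycle. Collect HCD at 30% and 40% energy and 30,000 resolution, starting at m/z 100.

3. Search serine for additions of 993.2809 + 379.1115k + 79.9568s, where k counts disaccharides beyond the unsaturated hexasaccharide and s counts sulfates, from zero to k + 3. Make the whole glycan a neutral loss, allow semitryptic peptides, and set tolerances of 5 ppm for precursors and 20 ppm for fragments. Follow disaccharide and sulfate increments manually to find longer chains.

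4. Accept matches with at least three b/y ions, the bare peptide or a linker ladder, and m/z 362.11. An additional ion at 380.12 supports eight or more sugars.

5. Subtract other modifications and adducts from the neutral monoisotopic precursor mass to get M. Calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568, requiring an integer composition within 10 ppm. Never count from fragments, which may have lost every sulfate.

6. Check for phosphate. The bare peptide plus 212.0086 Da indicates phosphoxylose, whereas sulfated xylose adds 211.9991 Da.

7. Overlay precursor chromatograms 79.9568 Da apart. Separated peaks support real glycoforms, while exact tracking suggests source loss. Any decorin should show roughly one sulfate per GalNAc near the linker. If loss looks substantial, soften the source and report existing counts as minimums.

That last check matters because the evidence comes from one setup without a direct polarity comparison. The approach covers about 6 to 18 sugars, and locating the sulfates probably requires negative-mode fragmentation.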